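Leftover cloning bases before a start codon can change the protein you purify. When human ORMDL3 is expressed from a pCAG vector in HEK293F cells, one 14-nucleotide remnant makes most of it run as a faster gel band, apparently shortened at the N-terminus. It still assembles with its partner enzyme, serine palmitoyltransferase, but the detergent-purified complex is about twice as active as the full-length complex and ignores added ceramide, its inhibitor. Its cryo-EM map lacks both the terminus and the bound lipid. Verifying only the coding region can therefore leave you wrongly concluding that regulation is absent.

Normal ceramide inhibition requires the ORMDL3 N-terminus, although deliberately truncated protein keeps a slight response in native membranes. The remnant likely shifts translation to an internal start, but that isn't established, and construct-dependent proteolysis remains possible. Removing the remnant works either way.

First, inspect the plasmid sequence just upstream of the start codon for bases inherited from earlier cloning. Next, reclone through a restriction site that leaves them out, which here means removing all 14 nucleotides. This restores a single full-length band, ceramide inhibition and both missing densities. Expect saturating short-chain C6-ceramide to inhibit the purified complex by a little over half. Keep the native second residue when you design the junction, because changing ORMDL3's asparagine 2 to alanine nearly abolishes that inhibition.

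To check an old construct, prepare its product alongside a remnant-free version and a deliberate truncation (16 residues for ORMDL3). Use a gel that separates those two controls. Also assay activity with and without inhibitor, because gels can miss single-residue changes. If old and remnant-free versions match in regulation and give one full-length band, the remnant isn't your problem. If recloning removes a lower band or restores regulation, switch. If a lower band persists, identify its N-terminus by mass spectrometry. This tests whether recloning helps, not why.

The problem is known for this one remnant, protein, vector and cell line, and how often it occurs elsewhere isn't established. Missing density alone does not diagnose it, since a ceramide-binding mutation can leave an intact terminus unresolved. Nor does weak inhibition, which also occurs with ORMDL1 and ORMDL2.

Keep your existing construct if it gives a verified native, full-length product with the expected regulation, or if you need only this complex's overall assembly or core fold. If you are studying ORMDL3 regulation, remove the remnant before running assays or collecting cryo-EM data. For another protein whose N-terminus matters, omit leftover bases from new constructs as a cheap precaution, and run the check before trusting an old one that carries them.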